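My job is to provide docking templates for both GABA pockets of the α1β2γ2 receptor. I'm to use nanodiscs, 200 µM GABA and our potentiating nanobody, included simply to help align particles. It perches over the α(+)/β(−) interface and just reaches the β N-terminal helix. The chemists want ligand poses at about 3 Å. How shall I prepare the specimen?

We may call it an alignment aid, but this additive prefers one conformation, and in that conformation the sites are covered. Anything that pulls a cover down before the ligand arrives could keep the ligand out, even if it pulls from elsewhere on the protein.

Which cover, then? The helix belongs to a β subunit whose opposite face carries loop C, and contact there apparently tips the whole subunit. I could hand the chemists an empty cavity labelled as GABA-bound, and a backbone overlay wouldn't warn me.

My working prediction, on slender evidence, is that potentiator first leaves that subunit's pocket shut and unfilled at normally saturating GABA, while the other fills. I'll therefore incubate with GABA before adding nanobody, noting the times. After refining without symmetry, I'll compare ligand and side-chain density in the two pockets at one threshold, and supply only poses that I can see.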